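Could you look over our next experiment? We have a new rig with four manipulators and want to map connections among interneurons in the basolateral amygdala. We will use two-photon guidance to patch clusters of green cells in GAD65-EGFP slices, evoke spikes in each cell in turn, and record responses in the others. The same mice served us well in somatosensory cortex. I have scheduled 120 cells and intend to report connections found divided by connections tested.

Build the experiment around identifying both partners in every pair. The selectivity you relied on in cortex breaks down in this nucleus, where about a third of green neurons seem to be principal cells. If you sampled them at random, fewer than half your pairs would consist of two interneurons.

1. Before recording, stain sections from several animals for CaMKII and interneuron markers. Divide green cells positive for CaMKII by all green cells inspected to get p. The one-third figure depends on sparse antibody evidence, so add Slc17a7 and Gad1 hybridization if possible.
2. Schedule at least 120/(1 − p) cells, or about 180 for now. Allow more if you need a fixed number of interneuron pairs.
3. Fill all four cells and map their positions. Pyramidal-like, heavily spiny dendrites with CaMKII staining point to a principal cell. Sparsely spiny dendrites with VGAT-positive boutons point to an interneuron. Large somata and broad spikes cannot decide it, since CCK basket cells have both.
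4. Calculate connectivity from confirmed interneuron pairs. Present the other pairs separately, and see whether including unresolved cells changes your answer.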